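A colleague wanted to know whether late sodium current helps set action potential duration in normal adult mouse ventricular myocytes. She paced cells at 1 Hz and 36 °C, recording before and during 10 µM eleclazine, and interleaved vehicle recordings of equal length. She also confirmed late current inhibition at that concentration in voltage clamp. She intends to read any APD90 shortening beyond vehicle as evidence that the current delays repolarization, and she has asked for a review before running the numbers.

Compare every cell with its own baseline, using 100 × (treated APD90 − baseline APD90)/baseline APD90, and then compare those changes with the vehicle changes. Account for cells that came from the same mouse when estimating uncertainty. Shortening beyond vehicle can be read just as she proposes, because removing an inward current lets the membrane repolarize sooner.

That reasoning becomes unreliable when the blocker has other actions large enough to reverse the response. This is the concern with 30 µM ranolazine, which lengthens mouse APD90 while inhibiting late sodium current, presumably through other currents, even though mice have very little IKr. Her cells received eleclazine, the more selective compound, and at 10 µM it is expected to shorten APD90 even in healthy myocytes. Her voltage-clamp recordings already establish block, and her vehicle group covers drift.

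The analysis can go ahead unchanged. She should report the estimated change with its confidence interval and, if shortening is clear, conclude that it supports a contribution from basal late current in isolated mouse cells at this pacing rate.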